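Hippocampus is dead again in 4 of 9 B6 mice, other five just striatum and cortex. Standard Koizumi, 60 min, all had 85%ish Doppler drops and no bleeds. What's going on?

Most likely those four have small or absent posterior communicating arteries, common in B6, so their posterior cerebral artery depends on carotid flow. Koizumi's tied common carotid then starves the hippocampus and can limit reperfusion. Doppler over MCA cortex misses this.

Enter through the external carotid and keep the common and internal carotids open throughout, since even temporary closure can do it. Temporarily tie the pterygopalatine artery to limit collateral flow. Use a silicone coating about 1.5 mm long, advanced just until the signal drops, so it's less likely to cover the posterior cerebral origin. Keep body temperature at 37°C.

This may not work in every lab, so check hippocampus and thalamus in a pilot. To confirm the anatomy, ink-perfuse a few mice and compare artery size with hippocampal damage.

If it persists, shorten occlusion to 30 to 45 minutes. Distal occlusion spares the hippocampus most reliably. Meanwhile, report hippocampal involvement separately rather than dropping those four.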